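To test whether helper T cells protect a mouse against a tumor, immunologists remove them with an antibody to CD4. With one myeloma, however, the antibody can itself slow growth, probably because the cancer also carries CD4. This masks any protection lost with the T cells.

To delete a gene only in brown fat, geneticists use the Ucp1-CreERT2 mouse. It also acts in a few cells of the choroid plexus, a small brain structure that tests of likely organs overlook. In both cases, a tool named for one population may reach any other that shares its target.

Apply this to the following exercise.

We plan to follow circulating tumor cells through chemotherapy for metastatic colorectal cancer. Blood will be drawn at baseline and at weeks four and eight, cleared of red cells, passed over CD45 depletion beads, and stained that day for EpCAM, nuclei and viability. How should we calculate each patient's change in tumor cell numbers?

The solution begins with the removal step, which trusts one target to belong to one population. The beads correspond to the CD4 antibody, and their discarded load to the tissue nobody examined. Tumor cells carrying CD45 risk leaving with the leukocytes. If their share rises during treatment, a steady total could look like a response.

Such cells do occur, possibly through uptake of leukocyte vesicles, and their variable frequency rules out a fixed correction. The calculation therefore needs a different measurement.

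Omit the beads. Stain CD3, CD14, CD16, CD19, CD20 and CD56 together, and use CD45, in a separate channel, only to subdivide lineage-negative, EpCAM-positive cells. Because some tumor cells also bear CD3, CD14 or CD16, collect lineage-positive, EpCAM-positive events for imaging and ideally copy-number profiling. At each visit, add the verified ones to both lineage-negative subsets and divide by blood volume. Compare that total with baseline, reporting each subset alongside it.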